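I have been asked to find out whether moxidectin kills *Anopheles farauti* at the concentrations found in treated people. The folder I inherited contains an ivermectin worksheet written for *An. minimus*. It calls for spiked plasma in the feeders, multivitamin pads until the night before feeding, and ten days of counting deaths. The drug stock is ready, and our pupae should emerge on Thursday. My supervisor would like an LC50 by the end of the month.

A quick LC50 could mistake effects of meal and diet for potency. Plasma exaggerates ivermectin's lethality in *An. minimus* yet understates it in *An. dirus*, so I cannot even guess the direction for another species and drug. I will spike fresh whole blood.

Extended vitamins can also push an LC50 upward. I will replace the pads with 10% sucrose 48 hours after emergence, which may protect my controls with much less distortion. That expectation comes only from ivermectin, so I will compare baseline deaths and LC50 with those of unsupplemented siblings.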